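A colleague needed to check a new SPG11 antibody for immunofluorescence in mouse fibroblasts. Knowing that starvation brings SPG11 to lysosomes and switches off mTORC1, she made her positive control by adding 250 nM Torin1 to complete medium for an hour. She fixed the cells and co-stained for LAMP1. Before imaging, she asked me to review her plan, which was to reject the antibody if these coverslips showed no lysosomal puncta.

This control could make her discard a good antibody. In HeLa cells, an hour of Torin1 pushes lysosomal AP-5/SPG11/SPG15 below fed levels, whereas starvation raises it. Starvation releases mTORC1 from lysosomes, but the drug traps it there, where it may exclude other Rag-dependent proteins. That explanation is unproven, and mouse fibroblasts could differ. She should use an hour of starvation as her candidate positive control, run vehicle and Torin1 beside it, and stain for mTOR too. If SPG11 puncta vanish while mTOR stays punctate, she has no reason to blame the antibody.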